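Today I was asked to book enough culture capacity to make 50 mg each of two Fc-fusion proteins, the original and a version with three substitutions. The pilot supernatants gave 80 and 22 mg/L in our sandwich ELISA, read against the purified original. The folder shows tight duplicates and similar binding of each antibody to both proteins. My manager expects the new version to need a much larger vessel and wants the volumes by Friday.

Those volumes depend on a titre I haven't verified. Capture might alter the detector's epitope in just one version, which testing each antibody alone would miss. The reading could be severalfold off despite tight duplicates.

Before booking, I'll purify a little of each from the pilots, measure concentrations by A280, and run both dilution series on one plate in blank culture supernatant. Then I'll read each pilot against its own protein's curve and size the runs from those titres. We only need the larger vessel if the shortfall survives.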